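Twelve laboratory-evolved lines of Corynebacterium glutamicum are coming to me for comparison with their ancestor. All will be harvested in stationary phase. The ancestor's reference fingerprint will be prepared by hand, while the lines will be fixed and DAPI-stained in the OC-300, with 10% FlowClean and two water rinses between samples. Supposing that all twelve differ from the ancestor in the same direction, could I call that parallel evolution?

The lines will share something besides their selection history, because they alone pass through repeatedly cleaned plumbing. If a cleaner outlasts its rinses and modifies whatever comes next, it stamps the same mark on every specimen. Agreement among replicates then makes the artefact look more convincing.

A tenfold dilution sounds gentle, but this protease and detergent mixture can still alter DAPI fingerprints at that strength, probably through droplets that remain during staining. I don't know how sensitive this species is. If it is affected, I'd be describing twelve exposures to cleaner as twelve independent adaptations.

So the wash needs to come down to 1%, or 10 mL of FlowClean plus 990 mL of ultrapure water, followed by the two rinses. Stronger solutions bring no consistent gain in cell removal, and neat is barely an improvement on water. I'll allow for 1–4% carryover from one line into the next. Most importantly, I'll put the ancestor through the sampler too, and require its pattern after the 1% wash to match its manual and water-washed patterns before comparing any evolved line with it.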